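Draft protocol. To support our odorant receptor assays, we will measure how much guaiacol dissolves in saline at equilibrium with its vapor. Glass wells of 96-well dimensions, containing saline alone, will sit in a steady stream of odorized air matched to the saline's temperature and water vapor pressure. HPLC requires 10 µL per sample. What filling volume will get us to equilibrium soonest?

Comments. Thinning a layer to hasten transport can backfire when the measurement also relies on that layer. In live GloSensor vapor assays, 20 µL yields about a third of the peak at 50 µL, possibly because cells dry, suffer osmotic stress or lack substrate.

These wells contain no cells or reporter, however, and the air draws no water from them. Detection happens later, in the HPLC. Ordinary diffusion therefore governs, and shallower liquid equilibrates sooner.

1. Add 20 µL per well, spreading it across the bottom.
2. Start the stream, and withdraw 10 µL from successive wells at intervals.
3. Cap the samples, analyze them, and report the plateau concentration.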